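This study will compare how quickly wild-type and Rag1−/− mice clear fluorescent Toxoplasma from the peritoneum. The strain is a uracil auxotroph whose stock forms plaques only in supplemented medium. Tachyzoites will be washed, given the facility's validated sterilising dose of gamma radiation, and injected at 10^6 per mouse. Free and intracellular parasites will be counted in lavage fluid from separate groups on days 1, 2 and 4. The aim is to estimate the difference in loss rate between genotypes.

**Assumptions.** Counts will be modelled as loss from a fixed inoculum. Auxotrophy alone would not justify this, because a strain that fails to grow without uracil can still multiply slowly on traces of it, particularly in an immunodeficient host. A study relying on auxotrophy would need to compare the strain's uracil threshold with that of a tolerated reference. Here, the inoculum receives a sterilising radiation dose, which prevents sustained division however much uracil is available. No uracil titration or growth term is needed.

**Primary analysis.** Total recovered parasites will be analysed by negative binomial regression on day, genotype and their interaction, with the log of the fraction of lavage counted as an offset. Each mouse contributes one observation. The interaction estimates the difference in loss rate and will be reported with its 95% confidence interval.

**Quality control and interpretation.** Counters will be blind to genotype, and the irradiation record will be checked for each batch. A shallower decline in Rag1−/− mice will be read as slower loss from the cavity.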